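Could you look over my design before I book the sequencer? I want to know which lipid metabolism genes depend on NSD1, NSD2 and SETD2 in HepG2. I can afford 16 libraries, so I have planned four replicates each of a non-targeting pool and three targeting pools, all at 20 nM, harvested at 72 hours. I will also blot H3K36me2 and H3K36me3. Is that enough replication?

Giving each enzyme an equal share assumes that all three are there, and HepG2 has almost no NSD1 mRNA, roughly 1% of TBP at most. Those four libraries would probably capture only off-target changes and noise, which extra replicates cannot fix.

Before booking, look up all three genes in two control datasets. Calculate 1,000,000 × gene value ÷ protein-coding total, and distrust values below about 1. Then run RT-qPCR and westerns on your own cells beside a known positive line. Include a control without reverse transcriptase and inspect raw Ct values. Reported NSD1 phenotypes in HepG2 cannot establish what your stock contains.

If NSD1 is undetectable and the others pass, run four replicates each of non-targeting control, NSD2, SETD2 and the double knockdown. Hold total siRNA at 20 nM throughout. Retain NSD1 if a band of the expected size vanishes on knockdown.

Confirm depletion and blot the marks against total H3 before sequencing. NSD2 loss may hit H3K36me2 harder without NSD1, but that needs testing, and its lipid targets may differ in cells expressing both.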